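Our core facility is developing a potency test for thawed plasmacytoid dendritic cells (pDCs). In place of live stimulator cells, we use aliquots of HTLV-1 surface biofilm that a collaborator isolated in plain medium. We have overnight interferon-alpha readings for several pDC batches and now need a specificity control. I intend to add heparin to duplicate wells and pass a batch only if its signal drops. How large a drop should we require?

Do not require a drop, because that rule could reject healthy batches. Your virions are still embedded in matrix, where they are probably protected from competition. Heparin added after isolation is more likely to raise interferon, possibly because its long, charged chains link the matrix to pDCs. Reports of reduced infectivity with heparin present during extraction concern a different treatment, which may loosen the matrix.

Use the envelope's receptor-binding domain as your candidate inhibitor, and validate it on this material. Split each pDC batch among medium, biofilm alone, biofilm plus that domain, and biofilm plus a heparin titration that includes 50 U/mL. Also test a soluble TLR7 agonist with and without each reagent. Read interferon at 20–24 hours and calculate treated-to-untreated ratios within batches.

A rise with heparin alongside an unchanged agonist response fits improved adhesion to the matrix, and says nothing about infectivity. The evidence is too sparse to supply an expected fold change. Set your acceptance threshold from the validated inhibitor's performance on batches known to be good.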